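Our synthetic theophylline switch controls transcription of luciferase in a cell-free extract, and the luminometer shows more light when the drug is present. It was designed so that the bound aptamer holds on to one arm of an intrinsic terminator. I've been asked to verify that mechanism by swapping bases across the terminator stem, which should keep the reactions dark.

Before trusting any swap, I need proof that termination survived. Reversing even four pairs near the loop can light up a supposedly dead switch, although pairing, GC content and U-tract are untouched. How widely that limit applies is unknown.

So I'll walk inward from either end of the shared stretch, one additional pair per template, and run each again with the aptamer and its competing strand removed. Wherever those stripped templates stay as dim as the stripped original, a complete switch that stays dark despite theophylline supports our mechanism.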